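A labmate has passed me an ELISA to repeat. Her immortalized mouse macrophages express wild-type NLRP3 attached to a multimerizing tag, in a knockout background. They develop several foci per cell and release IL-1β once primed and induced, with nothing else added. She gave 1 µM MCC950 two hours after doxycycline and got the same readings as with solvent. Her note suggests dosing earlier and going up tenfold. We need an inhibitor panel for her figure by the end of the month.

I doubt that either change will help. Foci together with trigger-free secretion suggest that the tag is forcing NLRP3 into active clusters. That probably destabilizes the closed form on which MCC950 relies, however early I add it.

I will try her suggestion once, but spend most of the plate on other mechanisms: RRx-001 at 0.1–0.5 µM, oridonin at 0.5–2.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM. Compounds get a 30-minute head start on LPS and doxycycline, and roughly 11 hours later I will measure IL-1β as a percentage of the same construct's solvent wells.

R258W and nigericin-activated wild type will tell me whether our MCC950 is good. A pyrin domain trimer will expose doses that harm priming, survival or downstream steps. I will also mutate Walker A in her fusion.

If the four alternatives work and ATP binding proves necessary, her legend can say that signalling is MCC950-resistant but NACHT-dependent. We should present loosening as a hypothesis, because the support is sparse and indirect, and claim nothing about endogenous or human NLRP3.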